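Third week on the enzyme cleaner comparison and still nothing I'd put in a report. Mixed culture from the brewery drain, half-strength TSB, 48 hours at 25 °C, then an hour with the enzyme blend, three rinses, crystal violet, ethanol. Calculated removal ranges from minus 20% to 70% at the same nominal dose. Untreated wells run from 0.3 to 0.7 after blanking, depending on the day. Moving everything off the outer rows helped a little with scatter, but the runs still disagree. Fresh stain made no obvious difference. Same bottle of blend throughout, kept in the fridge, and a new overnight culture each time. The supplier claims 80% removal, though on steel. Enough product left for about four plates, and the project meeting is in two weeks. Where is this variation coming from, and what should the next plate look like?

The likeliest source is the starting biofilm, since each overnight grows a different community with a different matrix. Uneven rinsing comes next.

1. Freeze single-use glycerol aliquots of one culture and inoculate directly at OD600 0.05.
2. Run two enzyme-free plates on different days, rinsing gently by multichannel. Scatter within plates above roughly 20% suggests handling, while shifts between days suggest growth.
3. Then fill the inner 60 wells with twelve each of buffer, label dose, heat-inactivated blend and 1% NaOH (positive control), interspersed, plus three cell-free wells per treatment. Dilute the enzyme freshly and use the supplier's pH and temperature.
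4. Run this three times, calculating removal against each plate's buffer wells. Use the cell-free buffer blank throughout and report the other cell-free wells separately, since protein may leave more stain on bare plastic and subtracting that would overstate removal.

Spend the remaining product on steel coupons, sooner if plates still disagree, because polystyrene can't test the 80% claim.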